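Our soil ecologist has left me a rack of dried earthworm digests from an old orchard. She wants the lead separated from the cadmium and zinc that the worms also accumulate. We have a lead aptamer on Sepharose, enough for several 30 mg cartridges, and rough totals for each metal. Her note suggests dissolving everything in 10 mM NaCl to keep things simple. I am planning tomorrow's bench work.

What else could hold a metal in that cartridge? Every strand has a charged backbone, and the support adds sites of its own. With so little salt, I would get lead back, but other divalent metals would come too, and unrelated DNA would also retain lead. The medium has to suppress that binding. I'll use magnesium chloride by itself and wash generously. Presumably magnesium takes up those sites, though the mechanism isn't settled.

1. I'll dissolve MgCl₂ hexahydrate at 1.02 g/L to make 5 mM, set the pH to 6.0 and cool it to 4 °C.
2. I'll pack one aptamer cartridge and one with poly-T, then flush each with 5 mL of cold medium to clear storage solution and EDTA.
3. Each gets 1 mL of cold medium containing 30 ng apiece of lead, cadmium and zinc. Acidic stocks can pull the pH down, so I'll recheck it first.
4. Each then gets 5 mL of cold medium as a wash. Stopping at 1 mL would blur the difference between them.
5. At room temperature, I'll add 250 µL of 1 mM EDTA at pH 6.0, wait seven minutes and collect, three times in all. Skipping the waits leaves lead behind.
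6. I'll assay the three metals in every fraction and calculate 100 × concentration × fraction volume / mass loaded.

I'm looking for about eight tenths of the lead in the aptamer eluate, around one tenth with poly-T, and under 15% of the cadmium and zinc. If poly-T holds much more, I'll wash longer or reconsider the medium.

I have no evidence for worm digests, so I'll repeat this with a spiked one. I'll also raise the load until recovery drops, expecting a capacity of a few hundred nanograms, and dilute the samples to fit. She should know that copper will remain in her lead fraction.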